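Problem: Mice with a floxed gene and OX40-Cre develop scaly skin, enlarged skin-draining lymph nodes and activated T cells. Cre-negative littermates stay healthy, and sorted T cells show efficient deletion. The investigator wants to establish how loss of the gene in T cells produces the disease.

This picture can arise when mutant keratinocytes inflame the skin and activate T cells secondarily. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so regard these animals as knockouts in both compartments. Littermate comparisons cannot distinguish the two. Transplant Cre-positive marrow, with floxed or wild-type alleles, into irradiated, congenically marked, Cre-negative hosts, and confirm chimerism after eight to twelve weeks. Also give wild-type marrow to mutant and control hosts. Credit T cells only if disease follows the donor, and suspect the epidermis if it follows the host.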